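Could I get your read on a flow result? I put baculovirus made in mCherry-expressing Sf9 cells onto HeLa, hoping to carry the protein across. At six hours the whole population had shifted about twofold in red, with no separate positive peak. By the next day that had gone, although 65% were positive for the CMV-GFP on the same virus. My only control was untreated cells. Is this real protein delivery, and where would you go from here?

It could be, but my bet is mostly mCherry stuck to the surface or sitting in endosomes. A small, uniform shift that fades overnight fits both that and true delivery. The GFP shows that the virus enters, but the red could be travelling separately, in Sf9 vesicles, debris or solution.

I'd repeat it with a parallel well given virus for an hour at 4°C, which allows binding without uptake. Wash three times, trypsinise thoroughly for flow, and image live sister wells by confocal at four to six hours. A red rim or trypsin-sensitive signal means surface binding, puncta suggest endosomes, and diffuse cytoplasmic and nuclear red means delivery. Include GFP virus made without mCherry to check for autofluorescence. Cycloheximide at 50 µg/mL will exclude new synthesis, with loss of GFP confirming that it worked.

If the signal is too dim to locate, switch to HiBiT-tagged cargo in LgBiT-expressing cells, which reports cytosolic access far more sensitively. Bafilomycin A1 at 100 nM, added 30 minutes before virus, should block that signal if it depends on viral fusion.

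To deliver more, add VSV-G to improve entry. If you concentrate the virus, filter only beforehand, as filtering the concentrate can cut protein delivery while barely affecting GFP. You could also fuse the cargo to a second copy of the capsid protein VP39, since untagged protein is packaged only incidentally. Bear in mind that capsid-bound mCherry will look punctate even after escaping the endosome.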